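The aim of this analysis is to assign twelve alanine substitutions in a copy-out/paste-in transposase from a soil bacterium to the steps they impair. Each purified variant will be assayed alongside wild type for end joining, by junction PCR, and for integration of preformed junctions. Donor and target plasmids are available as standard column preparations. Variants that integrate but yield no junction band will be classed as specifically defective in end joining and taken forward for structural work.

Joining will be scored primarily on donor cut once in the backbone before protein is added, with both ends and flanks preserved. Equal supercoiled donor will serve as a comparison, and integration targets will remain supercoiled. The two steps can favor opposite topologies, so using uncut plasmid throughout could make competent variants appear joining-defective. Digestion after the reaction would not correct this. Because this preference is documented for only one enzyme, wild type will be checked on both donor forms first. No variant will be classified unless wild type yields sequence-confirmed junctions under the same conditions.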